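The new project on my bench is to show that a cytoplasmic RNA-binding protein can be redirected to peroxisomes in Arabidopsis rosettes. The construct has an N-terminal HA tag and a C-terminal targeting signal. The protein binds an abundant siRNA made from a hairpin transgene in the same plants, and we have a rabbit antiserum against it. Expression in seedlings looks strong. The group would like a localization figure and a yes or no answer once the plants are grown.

I could simply look for an enriched band in the organelles, but that risks a false no. An HA-tagged protein can be obvious in total extract and nearly invisible in peroxisomes while delivering its cargo well. Our antiserum may see just as little. Protein has to survive and remain inside to give a band, so I will build the figure around the siRNA. This behavior rests on limited evidence, with degradation and export both unproven explanations, and my controls must show what our fusion does.

First, I need matched lines with and without the signal, which must be exposed at the very end of the protein. Since we have antiserum, I will add an untagged version to see whether the tag affects detection.

Second, I will purify peroxisomes from the lines in parallel, taking about 20 grams of fresh leaves per sample and never freezing them. Each preparation will supply both RNA and protein.

Third, I will run one blot for hydroxypyruvate reductase and another for the fusion. A loading series will tell me how much more peroxisomal protein the fusion blot needs, and the legend will give both loads.

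Fourth comes the deciding measurement. Across biological replicates, the siRNA should be in peroxisomes only when the signal is present. I must also see it in total RNA from both lines and obtain comparable marker recovery, or an empty control lane means little.

Fifth, if the siRNA arrives, I will answer yes even with a faint protein band. If I detect neither, I will call import unproven and investigate whether the C-terminus is buried.

Finally, I will compare the cargo with an immunoprecipitate of the identically tagged, untargeted protein, and check by immunoblot or mass spectrometry that another RNA-binding protein did not carry it in. None of this will tell me what fraction of the fusion was imported.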